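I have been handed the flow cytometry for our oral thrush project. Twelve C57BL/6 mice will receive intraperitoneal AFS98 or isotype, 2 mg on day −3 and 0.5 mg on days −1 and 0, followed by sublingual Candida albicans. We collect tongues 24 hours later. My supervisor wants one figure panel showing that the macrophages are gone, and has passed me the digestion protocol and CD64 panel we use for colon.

First I need to decide what success would look like. In the acutely infected tongue, four days of CSF1R blockade largely removes Langerin⁺ dendritic cells (DCs). The Langerin⁻ CD11c⁺MHCII⁺ cells, mostly macrophages and monocyte-derived cells, stay near control numbers, and monocytes and neutrophils still arrive. The requested figure would therefore make a working antibody look useless. I should tell my supervisor today, then build the assay around Langerin.

1. I will trim off the muscle, mince, and digest for 45 minutes at 37°C in trypsin (1 mg/ml), collagenase IV (2.4 mg/ml) and DNase I. Then I will strain and stain, with no density gradient. Our colon digest could leave the intraepithelial cells behind.
2. I will gate live CD45⁺CD11c⁺MHCII⁺ cells and plot Langerin against CD11b to get four subsets.
3. I will drop our CD64 definition of macrophages. Tongue Langerin⁺ cells are CD64-high but express the DC factor Zbtb46, which both Langerin⁻ subsets lack, so I would be recording lost DCs as lost macrophages. The CD11b-low Langerin⁻ subset stays unassigned, being F4/80-high yet Batf3-dependent.
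4. I will add Ly6C and CCR2, since monocytes entering the CD11b-high Langerin⁻ gate could conceal missing residents.
5. I will compare bead-based counts per tongue with the infected isotype group, because infection itself lowers Langerin⁺ and raises Langerin⁻ numbers. I also need uninfected mice, with and without antibody, to see resident depletion directly.
6. I will call the treatment successful if Langerin⁺ cells are largely gone, and reserve tissue to confirm this in stained epithelial sheets.

The evidence for this pattern is thin and covers only this schedule, so our own counts must decide. Even if the Langerin⁻ difference is nonsignificant, I cannot exclude a partial loss or speak for macrophages outside my gate.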